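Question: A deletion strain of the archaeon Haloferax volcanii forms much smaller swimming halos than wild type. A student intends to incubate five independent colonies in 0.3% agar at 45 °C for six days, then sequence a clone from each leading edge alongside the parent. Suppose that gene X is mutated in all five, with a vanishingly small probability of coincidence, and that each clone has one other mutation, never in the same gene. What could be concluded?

Model answer: The sampling method has two ways of being satisfied: a lineage can recover what it lost, or become better at something all lineages do. Where both are rewarded, they can occur in succession in one clone. A test against coincidence cannot distinguish them, because neither is coincidental.

Gene X was evidently selected, but it might increase halo expansion in any background. The five other mutations might be passengers, or they might disable five members of a single pathway and be the actual suppressors. Naming X as the suppressor risks getting the story backwards.

Presence in every independent isolate is thus compatible with mere adaptation to soft agar. A small amount of evidence from Listeria shows that days in this medium can select mutations in fully motile cells. Whether these Haloferax plates do so has to be tested.

The student should grow several independent wild-type colonies under the same conditions for six days, purify their leading edges, and sequence them with their unselected parent. New mutations in X would mark it as a probable assay adaptation. If none appear, sequencing X alone in further wild-type edge clones is a cheap way to strengthen that negative result. In either case, the student should examine the mutant-specific changes together, asking whether they fall in one pathway whose alteration would counteract the deletion.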